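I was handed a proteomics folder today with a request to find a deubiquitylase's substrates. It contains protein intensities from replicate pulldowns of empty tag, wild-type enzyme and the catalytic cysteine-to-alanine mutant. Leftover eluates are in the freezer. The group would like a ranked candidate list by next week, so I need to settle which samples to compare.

A pulldown reports what a bait can bind, and removing the catalytic cysteine can change binding as well as cleavage. The mutant might hold substrates longer, or it might fill up with free ubiquitin and lose them. If I demand enrichment over wild type, I could delete the very proteins I was asked to find.

So I need two discovery tests, each bait against empty tag. I'll start at twofold enrichment and a 5% false discovery rate, and accept a pass in either. Bait-normalised log2(mutant/wild type) will serve only to classify the hits. I must also stop any missing-value filter from removing proteins that are consistently present with wild type and absent with the mutant.

The blockage explanation is inferred from one enzyme, so I'll blot those frozen eluates for ubiquitin. Strong mutant-only bands at 8–17 kDa would move wild-type-only binders to the top. A high smear would favour mutant-enriched ones. Either way, they remain candidates until we confirm binding and show deubiquitylation with recombinant enzyme.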